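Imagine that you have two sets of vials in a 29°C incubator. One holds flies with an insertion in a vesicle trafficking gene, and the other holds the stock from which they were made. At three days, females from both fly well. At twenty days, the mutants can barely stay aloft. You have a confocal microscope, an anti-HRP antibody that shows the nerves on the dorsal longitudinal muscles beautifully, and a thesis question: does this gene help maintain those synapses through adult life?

Many of you will predict that the old mutant's nerves have withered, and propose measuring their length. Yet in flies like these, you should expect arbors that are just as long or longer, even as the synapses decay. HRP reveals membrane, and membrane can outlast the machinery it carries. Perhaps the neuron sprouts to compensate, although that remains untested.

The better question is how many boutons still have their equipment. Dissect both stocks at both ages and label HRP, presynaptic Synapsin and postsynaptic dPak, leaving the primaries on for 48 hours at 4°C. Go to the same region of fiber D in every animal. At 63× with 2.5× zoom, collect thirty 1 µm slices from its anterior surface, because deeper stacks would add length.

Next, switch off both marker channels while you trace neurites and identify boutons. You cannot find a bouton that has lost Synapsin by looking for Synapsin. Switch them back on, apply thresholds fixed from young controls, and calculate 100 × positive boutons / all boutons for each protein. That is your main result.

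Beside it, put length, bouton number and density, which is 1,000 × boutons / length in µm. Remember that density falls when a branch merely elongates. Use a two-sided test for length, and test the genotype-by-age interaction for each measure. Even a control stock can gain length and lose density as it ages.

If the mutant loses markers faster than its background does, you have support for a maintenance defect, however luxuriant the arbor. Compare that with flight at each age, bearing in mind that marker loss alone does not prove a junction has stopped working.

Finally, growth is a tendency drawn from limited evidence. Some backgrounds and knockdowns show shortening, so let a pilot establish the direction and size of change in your flies.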